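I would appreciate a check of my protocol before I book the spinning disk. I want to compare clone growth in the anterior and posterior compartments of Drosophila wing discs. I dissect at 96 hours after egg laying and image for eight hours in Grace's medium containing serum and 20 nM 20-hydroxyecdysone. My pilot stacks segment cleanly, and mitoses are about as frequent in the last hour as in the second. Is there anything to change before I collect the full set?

Go ahead with the medium you have. It becomes a concern in long cultures of young discs, around 72 hours after egg laying, where growth can fade and adenosine deaminase at about 8.3 ng/ml is reported to help. Your discs are a day older, a stage that can grow without the enzyme, and your steady mitotic counts agree with that. Segment clone volumes in three dimensions, calculate ln(V₂/V₁) divided by the elapsed time, and compare anterior with posterior clones within each disc, treating discs as your replicates.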